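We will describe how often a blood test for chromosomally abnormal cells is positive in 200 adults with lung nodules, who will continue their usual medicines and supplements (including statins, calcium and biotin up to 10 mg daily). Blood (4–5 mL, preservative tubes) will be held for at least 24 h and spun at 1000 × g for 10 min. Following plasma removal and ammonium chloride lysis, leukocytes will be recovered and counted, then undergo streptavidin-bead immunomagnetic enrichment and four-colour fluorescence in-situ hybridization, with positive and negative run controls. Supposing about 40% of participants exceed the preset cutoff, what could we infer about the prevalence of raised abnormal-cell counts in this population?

The combination of biotin supplements and streptavidin beads makes me pause, because free biotin could occupy the sites needed for enrichment. I need to work out how much would actually reach them. A 10 mg dose gives a peak plasma concentration of roughly 100 ng/mL, or 0.4 µM, so the whole tube might hold one or two nanomoles. That could matter if the beads went into whole blood.

Here, though, the plasma is removed first, and the remaining cells are diluted in lysis buffer and recovered from it. If plasma removal leaves a tenth to a half of the biotin, and recovery from the lysate carries over about 1% of that, only roughly 1 to 10 picomoles remain, with any wash cutting this much further. A typical bead dose has a capacity of roughly tens to hundreds of picomoles or more, and most of that would need to be blocked to spoil capture. Biotin within leukocytes is scarce and largely bound to intracellular enzymes. The run controls would not reveal a patient-specific interference, but the processing itself makes one unlikely, and I see no reason to stop supplements.

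I also wonder about the wait of at least 24 hours. Deterioration would have to remove abnormal and normal cells unequally enough to move people across the cutoff. Preservative tubes are designed for this delay, so I expect little effect within their validated holding time.

I would therefore take the result at face value. About 80 of 200 participants gives a prevalence of raised abnormal-cell counts, as defined by this assay and cutoff, of about 40%, with a 95% confidence interval of roughly 33 to 47%. That applies to adults with lung nodules recruited in the same way, on their usual medicines. It does not give the prevalence of lung cancer, which would require pathology or follow-up.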